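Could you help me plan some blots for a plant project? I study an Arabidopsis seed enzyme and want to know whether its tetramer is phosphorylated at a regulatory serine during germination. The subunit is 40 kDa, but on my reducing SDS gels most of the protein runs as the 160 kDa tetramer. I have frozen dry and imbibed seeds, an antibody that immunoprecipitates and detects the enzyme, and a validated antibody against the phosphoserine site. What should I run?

The usual approach is to compare phosphosite and total signal at 160 kDa, but that assumes both antibodies can reach their targets. A tetramer that persists in SDS may keep the phosphosite covered even after transfer, while the total-protein antibody binds well. You should break it into monomers and probe those.

1. Extract both seed samples with phosphatase and protease inhibitors, immunoprecipitate the enzyme, and split the washed beads evenly.
2. Prepare one aliquot as you normally do, to serve as the intact reference.
3. To the others, add reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Heat at 95°C for 5, 15, 30 or 60 minutes. These times are only first guesses. If the enzyme breaks down or clumps, lower the temperature and incubate longer.
4. Blot for total enzyme. This is the step that matters most: find the gentlest treatment that moves nearly everything from 160 to 40 kDa. If the upper band fades without the lower one strengthening, you may simply be losing protein.
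5. Run that preparation next to the reference for both seed samples, and probe with both antibodies. Include a sample known to be phosphorylated at this site, heated identically, to check that the epitope survives.
6. Look for phosphosite signal that appears near 40 kDa upon dissociation, and confirm that phosphatase treatment removes it. If the reference already contains plenty of phosphorylated monomer, isolate the tetramer before dissociating it so that you know where the signal came from.

A blank tells you little unless the tetramer came apart and the positive control worked. The evidence for this kind of masking is narrow and comes from animal kinases, so your enzyme may not show it. If the intact tetramer already gives a specific signal, you can skip extended heating for simple detection.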